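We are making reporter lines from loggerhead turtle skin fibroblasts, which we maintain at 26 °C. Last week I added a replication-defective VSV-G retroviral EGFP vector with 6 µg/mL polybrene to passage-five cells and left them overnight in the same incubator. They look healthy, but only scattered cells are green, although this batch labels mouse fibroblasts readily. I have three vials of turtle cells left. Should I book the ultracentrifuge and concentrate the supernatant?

Move the infection to 37 °C for 16 hours, then bring the cells back to 26 °C. Their preferred growth temperature is a poor one for a mammalian retroviral vector, perhaps because its enzymes are sluggish there. Concentrating the stock would leave that handicap in place. Loggerhead fibroblasts tolerate 12–20 warm hours, though you should not keep them warm permanently.

Thaw one vial and let the cells recover, then bring them to about 40% confluence in a six-well plate. Under biosafety level 2 containment, add 1 mL of filtered supernatant and 1 mL of complete medium per well, keeping your polybrene concentration. Use a humidified 5% CO₂ incubator for the warm night, and replace the mixture with 2 mL of fresh medium in the morning. Read EGFP around day three and again on days five to seven.

Hope for roughly a third of the cells, but that estimate has little evidence behind it. Matched wells infected at 26 °C will show your own gain, and warmed vector-free wells will reveal any damage. Check morphology and karyotype against the parental culture before banking.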